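At a glance, I would take a weak gel shift to mean that a protein barely binds DNA. But an RNA-binding protein made in bacteria can look pure while still holding RNA, which probably covers its binding surface. Digesting the RNA can uncover the activity.

My other reading concerns cat faeces. Kit-extracted DNA can retain substances that slow PCR, so an infected animal tests negative. Washing the faeces with solvent beforehand helps. Both times, something that came through purification makes presence look like absence.

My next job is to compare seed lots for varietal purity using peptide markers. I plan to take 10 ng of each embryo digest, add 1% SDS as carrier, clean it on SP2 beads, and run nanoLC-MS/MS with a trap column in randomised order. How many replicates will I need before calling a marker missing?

I too would be trusting negatives from material only presumed clean, and an interferent in every tube biases every replicate. My equivalent of the RNA or faecal inhibitor is probably leftover SDS. At 10 ng, 1% loses about three quarters of identifications, even though 250 ng samples withstand 5%. I could reject a good lot for lacking markers that it contains.

Unlike those contaminants, mine can simply be left out. I'll substitute polyethylene glycol (equal parts PEG 200, 400, 600, 3000, 4000 and 8000), added before the beads, since 0.01–0.1% can more than make up for clean-up losses. First I'll run 0, 0.01 and 0.1% against unprocessed reference digest in triplicate. Then I'll take the lowest dose giving the full benefit, and set replication from how consistently my markers appear there.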